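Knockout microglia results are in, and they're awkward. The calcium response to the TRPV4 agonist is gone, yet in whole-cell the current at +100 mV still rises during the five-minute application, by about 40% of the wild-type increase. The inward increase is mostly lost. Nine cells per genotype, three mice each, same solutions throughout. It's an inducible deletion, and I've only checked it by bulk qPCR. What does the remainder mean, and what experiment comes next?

The remainder is most likely a background current running up during dialysis, probably TRPM7. Surviving TRPV4 should also give some calcium response and a proportionate inward current. Swelling-activated chloride current is next, since dialysis may trigger it without swelling. Then come incomplete deletion, which bulk qPCR can't resolve cell by cell, and an off-target agonist effect.

The key experiment is a time-matched vehicle control, and I'd approach it this way.

1. Subtract baseline from your existing traces. Outward rectification that began growing before application suggests TRPM7 or chloride current, whereas a few cells with wild-type responses suggest mosaic deletion.
2. Interleave vehicle and agonist in both genotypes, starting at the same time after break-in, with similar numbers to before. An equal rise in vehicle-treated knockouts shows that the remainder is independent of agonist.
3. If so, try about 3 mM free internal magnesium or 20 µM NS8593. Should it persist, test for chloride current with 10 to 20 µM DCPIB or 100 µM NPPB. Adding 30 to 50 mM mannitol to the bath may only reduce it, and substitutes like gluconate still carry some. To remove it, try perforated patch or keep the blocker in, checking that it spares TRPV4.
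4. If the rise needs agonist, repeat with 1 µM HC-067047. Block suggests residual TRPV4, so check recombination in sorted microglia and allow longer after induction. Persistence suggests an off-target effect, so lower the agonist concentration.

For now, use inward current near -80 mV as your main readout, and don't interpret the 40% as remaining TRPV4 function.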